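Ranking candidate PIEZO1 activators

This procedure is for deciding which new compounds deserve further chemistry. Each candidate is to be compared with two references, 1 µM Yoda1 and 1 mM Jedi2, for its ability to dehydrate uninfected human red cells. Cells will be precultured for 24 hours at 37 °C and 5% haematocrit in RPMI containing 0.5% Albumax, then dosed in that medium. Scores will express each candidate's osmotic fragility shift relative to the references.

1. Read fragility at 30 minutes, 6 hours and 24 hours. Yoda1 needs roughly 6 hours to dehydrate cells detectably here, despite changing calcium and shape within minutes, and Jedi2 is similarly slow. Early scores alone would use a reference shift near zero.

2. Pair every sample with a DMSO control of the same age, so that drift in culture is not scored as activity. Dehydration moves the curve toward lower tonicity.

3. Treat fresh, washed cells at 2.5% haematocrit with 1 µM Yoda1 or DMSO for 30 minutes at 37 °C in saline (149 mM NaCl, 4 mM KCl, 2 mM CaCl2, 2 mM HEPES, pH 7.4). A shift validates the Yoda1 stock and assay, though not drug availability in medium. Do not substitute Jedi2, whose timing in saline is unsettled.

4. Measure hydration alongside any functional follow-up, since later curves cannot supply it.

5. Compare compounds at matching times, because candidates may act at different speeds. Rank them at 6 and 24 hours, and reject none on an early negative alone.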